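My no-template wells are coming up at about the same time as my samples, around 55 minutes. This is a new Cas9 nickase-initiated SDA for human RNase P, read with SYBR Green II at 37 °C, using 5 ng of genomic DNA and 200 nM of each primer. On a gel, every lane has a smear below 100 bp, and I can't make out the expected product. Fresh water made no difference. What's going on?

Your primers are most likely amplifying each other. At 37 °C, brief 3′ pairing is enough for the polymerase to extend, and SYBR Green II reports whatever gets made. A short smear everywhere fits that better than carryover, which usually gives the expected band.

The next suspect is the guide preparation, especially if it was transcribed in vitro, because leftover DNA template shares sequence with your target and can seed amplification.

To separate these, run blanks with both primers, each alone, neither, and both without RNPs. Signal that persists without RNPs implicates the primers. Try 50 and 100 nM, and redesign any with complementary 3′ ends. If it needs RNPs, treat the guides with DNase and repurify, or buy synthetic ones, and check that neither primer can form a nickable site by itself. Either way, assemble on ice and add polymerase last, after 15 minutes of RNP binding at 37 °C.

The real reaction may also be weak, as 5 ng is only about 1,500 copies. Include a million copies of a PCR fragment spanning both nick sites. If that doesn't beat the blank, check nicking and primer placement first. Each primer needs a 3′ overhang running past the displaced flap towards the other site, with a Tm above 50 °C on its own. Bound Cas9 seems to stop first-round strands short of the opposite flap, leaving only that overhang to prime on them. Proteinase K treatment and denaturing PAGE will show the product more clearly.

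Once the right band appears, switch to a molecular beacon. It ignores the smear, though that background will still consume reagents.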